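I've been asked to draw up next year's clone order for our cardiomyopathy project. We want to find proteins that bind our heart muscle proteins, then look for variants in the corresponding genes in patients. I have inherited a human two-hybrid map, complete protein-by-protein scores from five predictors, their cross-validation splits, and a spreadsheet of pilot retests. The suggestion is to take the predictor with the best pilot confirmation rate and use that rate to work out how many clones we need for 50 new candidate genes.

The order depends on how often a prediction yields a different protein. These scores include each protein against itself, and a confirmed homodimer adds no candidate gene. Since self-interactions can be tens of times denser than the rest, a predictor could top both cross-validation and the pilot while giving us almost nothing to sequence. I can't tell yet whether any of ours does this.

First I'll get the two base rates: S/N for S self-interactions among N proteins, and E/[N(N−1)/2] for the E remaining interactions. Their ratio tells me what blind diagonal guessing earns.

Then I'll count self-pairs in each predictor's top picks, held-out hits and pilot positives. If they are rare everywhere, the top-list precisions should barely move.

The deciding step is reranking. Out go the diagonal and training pairs, and out go self-interactions from the held-out positives. I'll take a new top K and recalculate precision and precision-recall area. Each heart protein must also be dropped from its own row.

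Homodimers get their own assessment, against random self-pairs and self-pairs ordered by training degree, as self-binders tend to be well connected. Skill there might be useful to someone, but it won't set this order.

I also need to check the masked lists against a degree-product ranking and within degree bins. Even correct predictions could keep returning the same few families.

Finally, I'll split the pilot by pair type and calculate positives/(positives + negatives) with counts and confidence intervals, setting failed tests and autoactivators aside in their own columns. If few pairs of different proteins were tried, we need another pilot from the masked list, with positive and random references.

Only the off-diagonal rate, p, belongs in the budget. We would need roughly 50/p scorable tests, plus an allowance for failures and for partners that recur or are already candidates.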